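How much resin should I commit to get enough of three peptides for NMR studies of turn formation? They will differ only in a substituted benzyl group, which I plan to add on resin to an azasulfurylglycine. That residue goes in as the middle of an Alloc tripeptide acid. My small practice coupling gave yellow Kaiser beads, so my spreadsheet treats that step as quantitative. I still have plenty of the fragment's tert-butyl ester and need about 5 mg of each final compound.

Yellow beads can result from two different reactions here. Either the whole tripeptide attaches, or the activated fragment breaks and donates just its N-terminal residue. With hydrogen on the sulfonyl-bound hydrazide nitrogen, the second can dominate, making your estimate perhaps fivefold too high.

Fix that before scaling. Put Fmoc on this nitrogen by treating your ester with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane (1 hour at 0 °C, then 18 at room temperature). Budget for losing about a third through this step and chromatography. Follow with TFA ester cleavage, DIC/HOBt coupling and acetic anhydride capping. Piperidine then uncovers the nitogen for alkylation without disturbing Alloc.

Calculate resin mass as the moles of peptide required divided by the product of loading and overall fractional yield. Provisionally allow one half for alkylation, with further losses for coupling, elongation and purification. These expectations come from just one peptide family, so take a small portion through first, checking by LC-MS and weighing the purified product. For larger amounts, install each side chain in solution and couple directly.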